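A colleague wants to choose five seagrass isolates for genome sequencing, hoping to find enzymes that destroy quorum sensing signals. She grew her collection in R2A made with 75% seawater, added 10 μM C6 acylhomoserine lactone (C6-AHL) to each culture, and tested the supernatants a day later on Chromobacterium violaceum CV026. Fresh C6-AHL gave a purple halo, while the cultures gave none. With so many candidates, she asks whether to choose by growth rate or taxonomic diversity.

Blank wells arise whenever CV026 fails to respond, and seawater-based R2A or casamino acids medium can cause this without any cells. Her fresh standard never spent a day in the medium, so these plates cannot justify sequencing any isolate.

She should keep R2A for growth and repeat the incubation in phosphate-buffered saline (PBS). That means pelleting 0.5 mL of each culture, removing all the medium, washing once, and resuspending in 0.5 mL of PBS containing 10 μM C6-AHL. The tubes should shake at 30°C for up to 24 hours beside cell-free PBS with and without AHL. After checking that the pH is below 7.5, she can load the supernatants on CV026 and read them a day later. Reduced halos count only if the incubated AHL control is clearly purple.

She should expect a much shorter list. Before paying for genomes, she should retest hits with boiled cells, where continued halo loss suggests adsorption or heat-stable activity, and confirm depletion by mass spectrometry. Diversity can then guide her choice among confirmed hits.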